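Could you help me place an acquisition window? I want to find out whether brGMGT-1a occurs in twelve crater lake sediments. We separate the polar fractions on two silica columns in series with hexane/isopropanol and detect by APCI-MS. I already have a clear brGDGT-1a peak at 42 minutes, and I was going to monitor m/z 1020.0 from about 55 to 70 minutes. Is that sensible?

Yes, keep that window. The search needs rethinking when a method moves to reversed-phase C18, where brGMGT-1a tends to follow brGDGT-1a within a minute as a double peak, even though bridged isoprenoids run ahead of their partners. Your silica columns and hexane eluent make this a normal-phase separation, so the usual delay of around 20 minutes applies. Look near 62 minutes, check the position with a characterised extract, and confirm by MS/MS that loss of a whole alkyl chain is suppressed. Then integrate as you normally would.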